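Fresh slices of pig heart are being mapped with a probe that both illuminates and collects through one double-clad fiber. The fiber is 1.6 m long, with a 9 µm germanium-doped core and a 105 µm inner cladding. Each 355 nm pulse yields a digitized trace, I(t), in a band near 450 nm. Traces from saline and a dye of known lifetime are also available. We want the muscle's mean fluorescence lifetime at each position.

Begin with where the light originates. Both muscle and doped core fluoresce in this band, so color cannot distinguish them. The core occupies (9/105)², under 1%, of the area. Light launched into the cladding therefore barely excites it, while light entering the core is rapidly absorbed. This probably explains why fiber emission is concentrated at the launch end.

Muscle emission lags that burst by Δt = 2nL/c. With group index n ≈ 1.5, length L = 1.6 m and light speed c, the lag is 16 ns. After baseline subtraction, I(t) = B(t) + S(t − Δt), where B is the burst and S is the muscle pulse.

Centroids combine in proportion to area, so a burst fraction f advances the overall centroid by about fΔt. Even 5% costs about 0.8 ns.

If B fades before S rises, summing from the intervening minimum through five to seven lifetimes of decay isolates S. Because centroids add under convolution, τ = ΣtI(t)/ΣI(t) − t₀, where t₀ is the dye's gated centroid minus its lifetime.

That separation has limited experimental support, so require your saline trace to be level throughout the summed interval.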